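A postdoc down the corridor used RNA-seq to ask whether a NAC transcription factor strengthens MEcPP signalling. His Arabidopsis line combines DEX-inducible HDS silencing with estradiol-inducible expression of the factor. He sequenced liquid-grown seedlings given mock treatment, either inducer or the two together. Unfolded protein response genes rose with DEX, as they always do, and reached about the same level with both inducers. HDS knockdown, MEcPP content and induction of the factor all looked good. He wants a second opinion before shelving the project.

He should hold on to the project, because this flat result has two explanations. The factor may do nothing, or it may boost the response while estradiol pushes it down. Estradiol is capable of reducing MEcPP-driven BiP3 and spliced bZIP60 induction in plants without any XVE construct, by enough to pass for a transgene effect. Knockdown and MEcPP can remain normal throughout. His estradiol-only libraries do not settle the matter, since those seedlings had no stress response to suppress.

The missing sample is the parental silencing line exposed to both chemicals. It should have been sequenced ahead of either unstressed group. I recommend repeating the experiment as follows.

1. Grow the parent and the double line together, with independent flasks as replicates. An empty-vector line in the silencing background would be an even better comparator, as it includes XVE activation.
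2. Keep estradiol out of the germination medium, where it can stunt growth. Use only as much, for as long, as reliable protein induction requires.
3. Give every flask DEX. Within each genotype, give half estradiol and half its vehicle, and harvest on one schedule.
4. Fit the counts with the model genotype + estradiol + genotype:estradiol. The interaction equals the estradiol log2 fold change in the double line minus that in the parent. Report it with confidence intervals for the chosen markers, and adjust for multiple testing across the transcriptome.
5. Check that HDS knockdown matches across groups, and compare the two lines without estradiol to look for leaky expression or insertion effects.

If markers fall in the parent but hold steady in the double line, a clearly positive interaction supports enhancement. If both lines behave alike, there is no evidence that the factor contributes.

Knowledge of this estradiol effect is thin and covers just two markers, so he should use the parental contrast to assess it gene by gene. Should the response nearly vanish, or induction require long exposure, independent constitutive lines compared with the parent are the better route. The repeat will say nothing about unstressed plants or induction over baseline, and he can restore those groups if the budget stretches.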